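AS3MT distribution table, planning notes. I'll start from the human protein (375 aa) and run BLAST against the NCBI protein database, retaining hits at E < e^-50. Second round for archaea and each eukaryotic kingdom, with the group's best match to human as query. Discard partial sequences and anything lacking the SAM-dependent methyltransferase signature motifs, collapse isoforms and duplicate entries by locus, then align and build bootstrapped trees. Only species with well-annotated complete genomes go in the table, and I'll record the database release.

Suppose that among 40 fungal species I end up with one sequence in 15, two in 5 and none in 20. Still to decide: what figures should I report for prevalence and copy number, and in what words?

The arithmetic gives 25 loci in 20 species, so the main question is what a zero means. Your cut-off could miss a divergent AS3MT. Taking it as 1e-50, it corresponds very roughly to 35–40% identity across most of a protein this size. The second search with a fungal query removes much of the penalty for distance from humans, although a separately acquired, distant ArsM lineage could still escape. Each missed species would add 2.5 percentage points, so a few would alter the exact figure, but most of the twenty negatives would have to be wrong to overturn the patchy distribution. That seems unlikely. A glance at hits just short of the threshold would show how sensitive the count is, whereas loosening it wholesale would admit other methyltransferases with the same SAM-binding motifs.

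Database artefacts could also create false zeros or false pairs. Restricting the table to complete, well-annotated genomes makes missing or partial gene models a minor concern, and collapsing entries by locus deals with isoforms and redundant submissions. I see no reason to discount the five two-copy species.

I would report: "AS3MT homologues meeting our criteria were detected in 20 of the 40 fungal species examined (50%). Fifteen species (37.5%) had one locus, five (12.5%) had two, and none was detected in twenty (50%). Among positive species, 75% had one copy and 25% had two, giving 25 loci and a mean of 1.25 per positive species." Put the queries, threshold, motif filter and database release in the legend, and label the zeros "not detected". Those figures describe sequence homologues in your sampled species, so keep the wording clear of claims about fungi as a whole or demonstrated arsenic methylation.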